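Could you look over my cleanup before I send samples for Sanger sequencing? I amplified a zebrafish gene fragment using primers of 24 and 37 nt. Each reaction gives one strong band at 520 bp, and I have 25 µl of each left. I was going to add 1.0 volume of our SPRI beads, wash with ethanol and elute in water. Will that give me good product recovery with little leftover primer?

Yes, your usual cleanup suits these samples. Bead recovery becomes a concern when the molecule you want is a short single strand, roughly 20–70 nt. Binding then depends steeply on length, and even 40% isopropanol at 7.5% PEG leaves most strands below 40 nt in solution. Your product is a 520 bp duplex, which binds readily with the PEG and salt in the bead suspension alone. Your only short strands are the primers, which you want to discard.

1. Resuspend the beads, add 25 µl to each reaction, mix well and wait five minutes.
2. Place the tubes on the magnet until the liquid clears, then remove the supernatant containing the primers.
3. Wash twice with 200 µl of fresh 80% ethanol, keeping the tubes on the magnet.
4. Remove residual ethanol and air-dry briefly, stopping before the pellet cracks.
5. Elute in 25 µl of water and measure the concentration.

Expect to recover most of the amplicon. Dilute it to the concentration your sequencing facility requests and submit it as normal.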